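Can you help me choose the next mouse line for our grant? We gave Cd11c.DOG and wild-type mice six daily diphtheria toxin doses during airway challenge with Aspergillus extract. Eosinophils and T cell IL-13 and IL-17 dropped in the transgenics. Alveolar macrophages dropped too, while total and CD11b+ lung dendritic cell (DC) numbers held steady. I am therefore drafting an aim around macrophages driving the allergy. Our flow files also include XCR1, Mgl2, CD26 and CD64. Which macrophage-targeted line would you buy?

Reanalyse those files before buying anything, because steady totals do not rule out DCs. With your schedule, a surplus of CD64+ inflammatory DCs can numerically replace the missing conventional DCs while allergic responses still weaken. The evidence covers only one strain, model and time point, so check your own samples.

1. Gate out macrophages with a marker combination that preserves CD64+ DCs.
2. Using challenged controls to place boundaries, count XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ inflammatory DCs.
3. Work out 1 − (mean transgenic count / mean wild-type count) for each. A negative value means expansion.

If the conventional subsets fell while inflammatory DCs rose, your mice had altered DC composition as well as fewer alveolar macrophages, and either could explain the result. I would then budget for Mgl2-DTR mice to test Mgl2+ cells and Batf3-deficient mice to test cDC1s. Include draining lymph nodes, since untargeted lung subsets may shrink as inflammation eases. If conventional DCs really persisted, your macrophage aim becomes more reasonable.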